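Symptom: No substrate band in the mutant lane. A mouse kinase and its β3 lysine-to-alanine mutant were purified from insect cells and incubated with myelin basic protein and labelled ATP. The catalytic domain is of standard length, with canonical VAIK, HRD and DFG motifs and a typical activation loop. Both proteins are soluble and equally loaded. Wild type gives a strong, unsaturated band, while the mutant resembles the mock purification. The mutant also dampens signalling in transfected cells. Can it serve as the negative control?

Yes, this is the expected result. Substantial activity after lysine replacement is a concern in divergent kinases, particularly DYRKs with unusual motifs or large core inserts, where about half can remain and several mutants need comparing. Your enzyme has canonical motifs and a domain of normal length, so the standard substitution is appropriate and no wider panel is needed. The mock-level signal supports inactivity directly, which the dampened signalling alone would not. Use the mutant as planned, keep enzyme amounts matched, and continue to run the mock lane.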